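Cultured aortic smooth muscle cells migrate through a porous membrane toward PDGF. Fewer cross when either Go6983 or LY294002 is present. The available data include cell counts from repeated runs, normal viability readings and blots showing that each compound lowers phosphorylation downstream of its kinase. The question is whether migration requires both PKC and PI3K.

Retest each kinase with a chemically unrelated inhibitor, such as replenished wortmannin or a PKC pseudosubstrate, and verify suppression. The reason is that lost migration reflects everything a drug touches. Both original compounds reportedly affect L-type calcium channels, so one off-target could yield two hits with perfect replication, viability and blots. A true kinase requirement should survive changing the chemistry. A channel requirement predicts inhibition by both nifedipine and diltiazem, so titrate those and confirm by knockdown. Test sufficiency with activators alone, such as PMA. Assign a kinase only when independent perturbations agree.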